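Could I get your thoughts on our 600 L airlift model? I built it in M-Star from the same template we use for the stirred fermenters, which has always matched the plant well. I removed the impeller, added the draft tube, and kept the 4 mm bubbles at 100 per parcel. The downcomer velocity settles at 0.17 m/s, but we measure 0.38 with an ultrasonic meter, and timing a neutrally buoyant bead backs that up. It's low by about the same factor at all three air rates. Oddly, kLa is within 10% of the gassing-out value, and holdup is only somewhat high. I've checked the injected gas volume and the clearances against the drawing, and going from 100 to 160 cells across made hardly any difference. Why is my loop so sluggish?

My best bet is the 100 bubbles per parcel, with too little of their buoyancy reaching the liquid. M-Star gives a parcel of N bubbles N^n times one bubble's force, where n is the third-law coupling exponent. At the usual default of 0.5, your 100 bubbles push like ten. An impeller would hide that, but in an airlift buoyancy is the only drive. kLa can still match because it depends mainly on bubble area, and slow circulation would explain the extra holdup.

I'd check these in order:

1. Look up the exponent in your template, set it to 1 and rerun one air rate. Watch for an unstable surface or local gas fractions above one, and shrink the parcels if either appears. Then compare with 1 per parcel, keeping gas flow and bubble diameter fixed, and use the largest parcel that keeps velocity, holdup and kLa within about 5% of that result. At 5% holdup you have only about 900,000 bubbles, so tracking them all should be practical.
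2. If nothing changes, inspect the rest of the coupling inherited from the template. Confirm that two-way coupling is active for this bubble population, and check how your version applies the force and whether it caps local gas fraction. At steady state, the total upward force on the liquid should be close to liquid density × g × gas volume held, or about 10 N per litre.
3. If the force is right, compare riser and downcomer holdup, since their difference drives the loop. Bubbles of 4 mm rise at about 0.23 m/s, so few should descend at 0.17. Much gas there suggests injection outside the riser or faulty removal at the surface.

If all three pass, look for extra resistance from leftover template baffles or too little liquid above the draft tube. You can isolate that by switching off the gas and driving the riser with a body force equivalent to the measured holdup difference. Leave bubble size and drag untuned meanwhile, since adjusting them could conceal the fault.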